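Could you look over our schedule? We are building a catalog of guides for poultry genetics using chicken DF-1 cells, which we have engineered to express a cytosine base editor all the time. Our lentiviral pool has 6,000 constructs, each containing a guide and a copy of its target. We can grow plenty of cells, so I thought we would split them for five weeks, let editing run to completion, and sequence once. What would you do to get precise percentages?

I would center the experiment on days 10–17. An edited cell stays edited, but its descendants need not keep their share of the flask. From roughly three weeks onward, percentages can go down and become less reproducible. A growth cost of active editor is the suspected reason, and large cultures offer no protection against that.

1. Start two or more independent infections, each with about 4.8 million infected cells, or 800 per construct.
2. Take your main pellets on days 10, 14 and 17, with others on days 3, 6, 21 and 27. The suggested window comes from a single human cell line, so yours may differ.
3. Using guides with at least 100 reads throughout, follow average C-to-T conversion at protospacer positions 4–8.
4. Find the run of harvests near maximum editing where replicates and adjacent days correlate well. End it when editing or agreement drops. If both hold, keep the later harvests.
5. Pool that run separately for each infection, dividing summed edited reads by summed total reads at each guide and position.
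6. Recheck agreement, including mean squared differences, before combining infections.
7. Sequence guides with their targets in an early pellet, and divide each estimate by its correctly paired fraction to allow for recombination.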